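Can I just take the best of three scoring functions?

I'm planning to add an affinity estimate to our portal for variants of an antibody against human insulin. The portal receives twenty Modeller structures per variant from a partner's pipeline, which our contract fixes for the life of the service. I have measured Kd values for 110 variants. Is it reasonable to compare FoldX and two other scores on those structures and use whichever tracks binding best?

Your contract fixes the source of the structures, and that makes your comparison the right one. Trouble arises when people dismiss a score that they could have used with different modeling software. With antibody VRC01 variants against two related antigens, for instance, moving from Modeller to Rosetta raises FoldX's correlation with affinity about twofold. Your portal will only ever see Modeller structures, so performance elsewhere cannot change your choice. Prepare them normally, including RepairPDB for FoldX, average each variant's scores, correlate with RT ln Kd, and deploy the best performer.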